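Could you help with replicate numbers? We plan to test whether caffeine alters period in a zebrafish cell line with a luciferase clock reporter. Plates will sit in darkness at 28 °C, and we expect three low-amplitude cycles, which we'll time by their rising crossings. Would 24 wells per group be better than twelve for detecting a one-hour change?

Notice that all those wells would be measured by one landmark. Replication shrinks random scatter, but leaves any bias from that choice intact. NMR binding studies have a similar difficulty: following a different proton on the same molecule can reverse an affinity ranking, for unknown reasons.

Your rising crossings might shift either way as the wave changes shape, so doubling the wells could just make a false direction more convincing.

With weak rhythms, period estimators can return significant effects of opposite sign. I can only suspect this in your line, so pilot twelve wells per group for 108 hours. Analyse hours 24 to 96 by damped cosine fit, peaks, troughs, rising crossings and falling crossings, keeping each separate. If the directions agree, size the experiment for the smallest effect. If significant results conflict, treat the effect as unresolved and spend the effort on a second reporter or longer recordings.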